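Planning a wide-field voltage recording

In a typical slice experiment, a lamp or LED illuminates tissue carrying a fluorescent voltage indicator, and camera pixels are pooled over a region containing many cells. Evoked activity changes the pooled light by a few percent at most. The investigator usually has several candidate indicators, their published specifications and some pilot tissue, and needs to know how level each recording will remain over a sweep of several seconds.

Baseline drift belongs to the whole preparation and must be measured under the intended illumination. Ranking indicators by published photostability can give the reverse of the true order. Archon1, for example, resists bleaching in single cells under powerful red lasers, yet lamp-excited tissue containing it may be dimmer and fade faster than tissue containing ArcLightD or chi-VSFP. A reasonable allowance is several percent over three seconds, compared with roughly one or two for the other proteins. These figures are provisional and may shift with excitation and expression. Weak excitation may let fading autofluorescence govern the average, although this has not been established.

For each field, collect unstimulated sweeps of the experimental length and intensity. Calculate percentage loss from unfiltered data as 100 × (F_start − F_end) / F_start, and state resting brightness and absolute loss with it. Estimate background from unlabeled slices through every filter set. Remove drift by subtracting the unstimulated record and dividing by resting fluorescence, then verify the correction on an independent unstimulated record. Evaluate sensitivity separately, since large responses and large drift can coexist.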